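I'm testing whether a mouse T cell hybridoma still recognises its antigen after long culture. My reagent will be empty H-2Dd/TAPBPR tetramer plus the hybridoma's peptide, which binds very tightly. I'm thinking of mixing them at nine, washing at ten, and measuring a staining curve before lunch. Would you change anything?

Yes, mix them the evening before. After an hour, H-2Dd tetramers retain TAPBPR despite exhaustive washing and need roughly 2.5 times as much reagent for half-maximal staining, which could make your hybridoma look impaired. That comes from one peptide, so verify yours.

Load overnight at 4 °C with a tenfold molar excess of peptide, block with biotin, and wash with 1,000 volumes of PBS on a 100 kDa filter. Run the retained material on SDS-PAGE beside a no-peptide control, and measure your curve once the TAPBPR band is gone.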